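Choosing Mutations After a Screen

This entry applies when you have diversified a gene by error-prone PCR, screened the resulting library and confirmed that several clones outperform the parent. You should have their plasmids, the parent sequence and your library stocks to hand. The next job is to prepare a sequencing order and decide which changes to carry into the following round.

1. Plate the unscreened library under plasmid selection only, so that performance does not bias the sample.

2. Sequence about four random colonies with your hits. The template is no substitute, because a barely detectable variant in it can dominate the finished library.

3. Flag changes seen in both sets as probable background. Even otherwise different hits can all inherit one neutral mutation.

4. Add colonies before claiming enrichment, because four reliably reveal only common variants.

5. Test shared and remaining candidates singly in a pure, verified parent, since counts do not measure benefit.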